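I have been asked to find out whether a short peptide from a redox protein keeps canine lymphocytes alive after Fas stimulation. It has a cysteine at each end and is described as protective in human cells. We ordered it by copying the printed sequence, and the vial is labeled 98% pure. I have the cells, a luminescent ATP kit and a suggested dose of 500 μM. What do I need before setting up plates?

First I need the synthesis certificate, because matching residues does not mean matching compounds. Papers often omit caps from a printed sequence, and suppliers default to free ends. I will compare the certificate with the published methods: Ac- and -NH2 mean capped, while H- and -OH mean free.

If ours is uncapped, I should expect damage at 500 μM and little rescue, however pure it is. I would reorder it acetylated and amidated, with a similarly capped serine control. The evidence for this toxicity is thin and its threshold is unknown, so I will titrate peptide alone from 10 to 600 μM under our assay conditions, comparing both forms. Viability is 100 × (treated − blank)/(untreated − blank), and only doses retaining about 90% or more go forward.

I will then reduce the capped peptide with dithiothreitol for 30 minutes at 37°C, match carryover in every control, and add peptide together with the Fas stimulus. Alongside ATP I will read membrane integrity, remembering that dog cells may need a different dose.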